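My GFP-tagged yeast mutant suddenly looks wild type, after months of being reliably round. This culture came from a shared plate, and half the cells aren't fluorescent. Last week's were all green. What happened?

Most likely your culture is mixed with another strain from the shared plate. Losing both the shape and the fluorescence at once fits that much better than a suppressor, which would usually leave the cells green.

Look at shape and GFP in the same cells. If the green ones are still round and the dark ones look normal, you have a mixture, and a healthier wild type will quickly take over. The exception is if your construct is on a plasmid and itself causes the roundness, in which case plasmid loss gives the same picture and you need to restore selection. If the green cells also look normal, suspect that you picked a different GFP strain, or that a suppressor has arisen as well. Check the medium and temperature too if the phenotype is conditional.

Either way, go back to your frozen stock and streak for single colonies, on selection if available. Check three or four for roundness and uniform fluorescence, and start cultures from a confirmed one. If there is no stock, streak last week's culture or this one, find a round, green colony, verify the mutation and tag by PCR or sequencing, and freeze it straight away.

Set aside any data from this culture, keep your own plate from now on, and warn whoever else uses the shared one.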